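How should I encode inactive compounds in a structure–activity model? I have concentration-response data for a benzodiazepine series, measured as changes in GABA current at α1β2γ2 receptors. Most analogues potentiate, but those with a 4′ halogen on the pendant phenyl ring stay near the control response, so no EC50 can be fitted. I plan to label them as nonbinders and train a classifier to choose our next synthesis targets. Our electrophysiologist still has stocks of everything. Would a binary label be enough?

Leave those labels unresolved until your electrophysiologist has run full curves with flumazenil. A response near control can be the sum of benzodiazepine-site potentiation and inhibition elsewhere, particularly with 4′ halogens. Your classifier could learn that the substitution destroys binding when the compounds actually have two actions.

Request the following work.

1. Test every flat or inhibitory analogue over approximately 1–3000 nM, alone and in 3 µM flumazenil. Clear potentiators can be checked with flumazenil near their EC50 and EC80, with full curves if activity persists.
2. Keep GABA near EC10, pre-apply the drugs, and change cells when washout is poor. Check that flumazenil fully blocks diazepam potentiation.
3. Compute A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Adjust each for rundown using time-matched controls.
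4. Obtain four or more independent experiments. Require concentration dependence and a plateau confidence interval excluding 1 before assigning inhibition.

Then build the labels from both curves. The class your current data cannot reveal has flat A and falling B. Give it its own label, meaning no net modulation alone but inhibition unmasked by flumazenil, and keep it out of the nonbinders.

Rising A with B at 1 indicates classical-site potentiation. Similar falls in both indicate inhibition independent of that site. Rises in both mean that the compound outcompetes flumazenil or also acts elsewhere, and extra flumazenil should suppress the former. Two flat curves justify only "no detectable modulation under these conditions." Follow those with diazepam competition, since they may bind silently.

Do not assign labels from the halogen alone. The association rests on few compounds at one subtype, and the inhibitory potencies are imprecise. Before committing synthesis effort to the cancellation explanation, see whether the analogues inhibit receptors lacking a functional benzodiazepine site without any flumazenil.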